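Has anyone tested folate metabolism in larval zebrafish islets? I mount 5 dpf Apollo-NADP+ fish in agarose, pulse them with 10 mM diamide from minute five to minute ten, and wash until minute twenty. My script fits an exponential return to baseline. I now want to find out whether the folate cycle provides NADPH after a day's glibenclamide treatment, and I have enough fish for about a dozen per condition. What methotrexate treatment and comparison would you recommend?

Use 50 µM methotrexate, starting seven hours into an eight-hour incubation in 20 µM glibenclamide. Offset the start times so that every larva gets those same exposures.

It is tempting to put both in the water at once, but that wipes out the difference. The likely reason is that extended methotrexate also hits NAD kinase, so the cells never build the additional NADP+ that a late block would strand in oxidised form. Don't cut the whole incubation to an hour, as the stress response may not be established by then.

Change your script too. Let the asymptote float, and take anisotropy at minute twenty minus anisotropy at minute five. Treated fish should settle below baseline while reaching half of their own recovery about as quickly as stressed vehicle fish. Your current fit would mislabel that as slowing.

Run unstressed and eight-hour methotrexate fish alongside. In agarose, check that oxidation levels off and unstressed larvae recover in roughly five minutes. Treat the kinase story as a hypothesis until you have assayed NADP pools.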